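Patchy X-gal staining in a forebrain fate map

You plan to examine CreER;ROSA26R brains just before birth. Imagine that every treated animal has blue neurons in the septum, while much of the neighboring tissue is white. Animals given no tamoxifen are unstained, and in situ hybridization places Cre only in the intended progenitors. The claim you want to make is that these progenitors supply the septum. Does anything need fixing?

Nothing needs fixing. Trouble arises when white tissue is taken to receive no neurons, since it can hold unlabeled descendants. Such a claim calls for checking Cre timing and efficiency first, because suitable drivers label most adult forebrain neurons. It then calls for a neuronal reporter such as Tau, as labs differ on ROSA26R's completeness and limited evidence suggests gaps.

Your claim rests on cells that did stain, and your controls exclude leaky and ectopic Cre. Missed cells elsewhere cannot undo it. Keep ROSA26R alone and report that the lineage supplies the septum.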